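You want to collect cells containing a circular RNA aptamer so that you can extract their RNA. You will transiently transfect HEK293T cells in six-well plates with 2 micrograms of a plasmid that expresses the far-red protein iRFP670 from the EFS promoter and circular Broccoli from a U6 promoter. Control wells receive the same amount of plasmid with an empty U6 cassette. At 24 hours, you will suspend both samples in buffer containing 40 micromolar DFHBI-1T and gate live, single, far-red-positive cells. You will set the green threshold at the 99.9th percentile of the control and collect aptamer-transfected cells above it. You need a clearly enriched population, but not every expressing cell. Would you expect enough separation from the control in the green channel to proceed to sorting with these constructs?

Broccoli supplies one fluorophore per folded RNA, so my separation depends mostly on how much RNA accumulates. A short linear aptamer can be degraded quickly enough to leave little signal. A circle has no ends for exonucleases to attack, and U6 transcription from many plasmid copies in HEK293T cells can build it to micromolar levels. One micromolar in a two-picoliter cell is about a million molecules. Even allowing for incomplete folding and lower brightness than GFP, that should stand well above autofluorescence. Levels may still be rising at 24 hours, but I only need the brighter cells.

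Will there be enough dye to light them up? Forty micromolar is roughly a hundred times the dissociation constant, the dye enters cells, and the surrounding buffer holds far more than the cells can bind. Occupancy should be high even if the internal concentration is several times lower. Free dye adds some background, but my control contains the same amount, so the threshold already includes it. Contact with dye-free sheath fluid before the laser is too brief for much to escape, and the microseconds of illumination leave little opportunity for the fading seen under a microscope.

The transfection marker could mislead me if it leaked into the green channel, but iRFP670 is spectrally distant and is present in both samples. EFS is a modest promoter, so the far-red gate may miss weakly transfected cells. That costs me cells I do not need and favors those carrying more aptamer templates. Matched plasmid amounts and the live, single-cell gates also account for most brightness caused by stress or clumping.

My threshold admits about one background cell in a thousand. If only a tenth of the gated aptamer cells cleared it, background would still explain only about one percent of those collected. I cannot predict the positive fraction closely, but I am fairly confident of a clear green population. I would proceed to sorting with these constructs, leaving the cells in the dye-containing buffer until they run.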